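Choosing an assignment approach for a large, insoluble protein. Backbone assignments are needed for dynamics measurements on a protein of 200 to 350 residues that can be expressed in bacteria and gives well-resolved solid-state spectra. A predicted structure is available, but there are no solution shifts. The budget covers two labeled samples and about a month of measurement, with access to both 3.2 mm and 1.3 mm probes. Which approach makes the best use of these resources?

The best use is to combine proton and carbon detection and assign all the data together automatically. Make one 2H,13C,15N sample, back-exchanged in H2O, for the 1.3 mm probe at 55 to 60 kHz, and one protonated 13C,15N sample for the 3.2 mm probe at about 15 kHz. Allow roughly 3 mg and 30 mg, respectively. The first provides backbone links and suits the relaxation measurements. The second identifies residue types through side chains and covers amides that fail to back-exchange.

Give about two weeks to the deuterated sample. Record 3D hCANH, hcoCAcoNH, hCONH, hCOcaNH, hcaCBcaNH and hcaCBcacoNH, and budget for one extra pair from the start. At this size, amide overlap makes carbon matching ambiguous, so those six can leave most residues unassigned despite sharp lines. If short trials show enough signal, choose 4D hcoCACONH and hCOCANH with nonuniform sampling, which match CA and CO together. The alternative is 3D hNcocaNH and hNcacoNH, which link each amide directly to its neighbors' nitrogens. Recording both pairs may add little. Spend about ten days on the protonated sample, recording NCACX, NCOCX and CANCO, plus a 4D CONCACX if the signal is strong. Keep the remaining days for gaps and trial relaxation experiments. If the month must also cover dynamics, trim both blocks to free a week, but keep the extra pair.

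Feed all the peak lists into FLYA, correcting for deuterium isotope shifts, check the confident assignments in the strips, and extend by hand once added spectra stop raising coverage. Shifts predicted from the structure help as loose priors, and amide contacts from an RFDR experiment can be checked against the model, but require sequential evidence before using a residue for dynamics. Around 70 to 85% after manual work would be a good outcome, with less likely at the upper size limit.

If expression cannot fill a 3.2 mm rotor, make the second sample an amino acid selective one for the 1.3 mm probe, which supplies residue type anchors. If the protein will not express in D2O, rely on carbon detection with uniform and 2-13C glycerol labeling, which is more realistic near 200 residues.

Prepare both samples identically and match their actual temperatures using the water shift, because fast spinning adds tens of kelvin and mismatched peak lists undermine the joint analysis. Check hNH overlap early too, as crowded sites will need slower 3D relaxation series.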